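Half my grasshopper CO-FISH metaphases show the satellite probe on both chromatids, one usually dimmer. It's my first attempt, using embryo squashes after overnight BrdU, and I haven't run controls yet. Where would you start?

My first suspect is incomplete BrdU substitution. Cells already partway through S phase when the BrdU reached them keep some of the new strand, giving a dimmer second signal in only some metaphases. I'd work through the possibilities in this order:

- For poor substitution, dissect embryos free of their membranes so the BrdU gets in, hold the temperature steady, and compare overnight with about 24 hours. Keep colchicine short, and avoid diapausing eggs.
- The new strand may be incompletely removed, especially under cytoplasm. Use thinner squashes, RNase and light pepsin, then try doubling the UV and exonuclease III times.
- Heat or acetic acid can make both strands accessible. Even a few minutes in the usual 45% acid may nick DNA enough for exonuclease III to attack either strand. If you used that, try 13% acetic acid/4% formaldehyde for 4 to 5 minutes, a fly testis recipe that may need adjusting for embryos. Keep the acid cool, and denature only the probe.
- The satellite may contain inverted blocks. Believe this only if the same chromosome shows it in nearly every well labeled cell.

For the next run, include a no-BrdU slide taken through everything. It should be blank, so signal there points to the preparation, starting with the fixative. Also stain an undigested labeled slide with anti-BrdU after denaturation. Patchy labeling, particularly over the satellite, points to incorporation, while even labeling of both sisters points to strand removal. Consistently unequal sisters mean two rounds of labeling, so shorten the pulse. Meanwhile, check whether your existing doubles cluster in the thicker areas, which would favor a digestion problem.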